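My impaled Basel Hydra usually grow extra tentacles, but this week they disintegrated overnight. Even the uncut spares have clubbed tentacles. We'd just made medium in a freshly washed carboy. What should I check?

Check the carboy first, as detergent or bleach residue is the likeliest cause. Clubbed tentacles on uncut animals point to bad medium, and wounded animals would succumb first. Move the spares now through three rinses into an older, trusted batch or medium borrowed from another lab, using new dishes. Still spring water will do in an emergency. Leave them unfed for two days and remove any that are disintegrating.

The next possibility is a mixing error, especially omitted calcium or a wrongly diluted stock. Compare pH and conductivity with a good batch and remake it if they differ, though normal readings won't exclude detergent. After that, suspect the water itself, since an exhausted purifier or accidental use of tap water can introduce chloramine or copper.

To separate these, put five healthy, unexposed polyps in each of three dishes: the suspect batch, medium remade from the same water and stocks in new plastic, and medium from independent water and stocks. Include a few cut animals for sensitivity and look the next morning. If only the first fails, blame the carboy or that day's mixing. If the first two fail, replace the water and stocks. If all fail, check whether the incubator has overheated.

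Keep a new carboy for medium and rinse it only with purified water. Resume impaling after about a week of normal tentacles and feeding.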